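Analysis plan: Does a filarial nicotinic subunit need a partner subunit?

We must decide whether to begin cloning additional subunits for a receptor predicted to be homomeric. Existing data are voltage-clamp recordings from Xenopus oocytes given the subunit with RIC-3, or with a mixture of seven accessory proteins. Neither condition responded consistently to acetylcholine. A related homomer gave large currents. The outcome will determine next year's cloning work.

Flat recordings arise when too few functional channels reach the surface, which can reflect a missing subunit or the helper mixture itself. Accessory proteins that rescue separately can cancel that benefit together. The existing data therefore cannot establish that a partner subunit is needed.

We will first compare subunit plus RIC-3 with three arms, each adding one of NRA-2, NRA-4 and EMC-6. Injections will contain 12.5 ng of each cRNA in 50 nL, with the related homomer as a control. The endpoint will be peak current at 100 µM acetylcholine in 12 to 15 oocytes per arm, compared within recording days until at least day three.

Because support for any particular helper is limited, the leading arm must replicate in a second batch. Combinations will be adopted only if they outperform that arm. Should all singles fail, we will test pairs, balancing total RNA with unrelated cRNA.

Reproducible current, even tens of nanoamperes, will indicate that no additional nematode subunit is required. Continued silence will leave the question open.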